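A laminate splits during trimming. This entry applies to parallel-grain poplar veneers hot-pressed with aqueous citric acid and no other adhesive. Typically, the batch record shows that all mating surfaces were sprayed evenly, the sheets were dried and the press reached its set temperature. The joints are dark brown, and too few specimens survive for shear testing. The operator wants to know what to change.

A quick verdict of too little binder or a useless binder would overlook the likeliest fault, which is that coated faces were pressed together. Citric acid bonds through the wood's own polymers, and a second equal coating can ruin the joint. Brown bond lines are normal.

Remake the panel with just one treated surface in each joint.

1. Apply 134 g/m² of 50% solution to the top of every ply except the uppermost. Keep all other surfaces free of spray.
2. Label the wet faces and allow six hours at 60 °C for drying.
3. Assemble with every label facing up, confirming that each meets bare wood.
4. Press at 180 °C, starting with 1.5 MPa for 5 minutes and 3.0 MPa for 10. Finish with 2.5 minutes at 1.5 MPa and 2.5 at 0.5 MPa.
5. Examine the cut edges and confirm that dry shear reaches at least 1 N/mm².

If splitting persists, look for an inverted ply or stray spray before raising the dose. Poor contact, extra steam and wood degradation are possible reasons why paired coatings fail, but none has been confirmed.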